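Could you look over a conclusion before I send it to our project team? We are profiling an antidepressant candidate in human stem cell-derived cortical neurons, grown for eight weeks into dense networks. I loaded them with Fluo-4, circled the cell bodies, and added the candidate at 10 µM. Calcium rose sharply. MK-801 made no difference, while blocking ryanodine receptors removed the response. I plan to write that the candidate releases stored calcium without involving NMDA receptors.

You have shown only that the somatic rise depends on stores. Cell bodies are rich in stores and can hide substantial NMDA receptor influx, which probably occurs in neurites. Repeat at several concentrations with no blocker, MK-801, store blockade, and both. Measure somata, neurites, and all cellular area separately. Above all, check the negative result with ten-minute ⁴⁵Ca uptake, subtracting each blocker's own control, because neurite imaging is not a proven substitute. If MK-801 blocks the evoked uptake, NMDA receptors are involved, perhaps indirectly, whatever the cell bodies show.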